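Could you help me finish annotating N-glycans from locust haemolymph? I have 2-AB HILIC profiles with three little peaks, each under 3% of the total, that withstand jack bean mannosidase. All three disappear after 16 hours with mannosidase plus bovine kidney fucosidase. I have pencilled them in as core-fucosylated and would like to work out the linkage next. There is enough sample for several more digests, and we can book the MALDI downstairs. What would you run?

Core fucose does not protect mannose arms from mannosidase, whereas terminal GlcNAc protects the arm it occupies. Your peaks may therefore be hybrid or truncated complex glycans. Bovine kidney preparations can have as much as roughly 0.2% β-N-acetylglucosaminidase activity, which could remove that protection in 16 hours and make a fucose-free peak vanish. I would postpone the linkage work and proceed in this order.

1. Run glucosaminidase, mannosidase and fucosidase in separate tubes, with an enzyme-free control. The glucosaminidase tube matters most, because a mannosidase-resistant peak that moves there has exposed GlcNAc.
2. Book the MALDI and obtain a composition for each peak. Look for the 146.06 Da increment of fucose versus 203.08 Da for GlcNAc. Their HILIC shifts are too alike to decide this.
3. Since contamination is plausible but unproven, challenge your fucosidase with a GlcNAc-ended standard lacking fucose, keeping amounts and timing the same. If it loses GlcNAc, repeat with recombinant enzyme.

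Erase the pencilled assignments for now, and pursue linkage only where the mass shows fucose.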